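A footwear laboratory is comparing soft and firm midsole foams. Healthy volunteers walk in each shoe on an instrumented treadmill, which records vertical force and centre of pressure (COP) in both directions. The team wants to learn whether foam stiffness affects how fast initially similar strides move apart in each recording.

**Why not fit every log divergence curve over one stride?**

That captures different phases. The rapid rise takes approximately 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral COP and longer for anteroposterior COP.

**Can waveform period supply the window?**

No. Anteroposterior COP repeats each step but flattens last. These timings are visual estimates, so plot each curve to its plateau.

**What should the team fit?**

Measure each curve's height from starting value to maximum, then regress between its first crossings of 10% and 90% of that height. Confirm that this segment covers the fast rise rather than a slow tail.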